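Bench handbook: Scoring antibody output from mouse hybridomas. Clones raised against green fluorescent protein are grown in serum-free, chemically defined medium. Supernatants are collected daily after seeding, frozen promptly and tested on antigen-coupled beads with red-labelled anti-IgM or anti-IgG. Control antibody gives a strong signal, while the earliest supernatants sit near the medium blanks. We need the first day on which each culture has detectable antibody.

1. Test these supernatants unheated. Complement can hide weak bead signals in fresh serum, but these cultures contain no serum to supply it.
2. Set each isotype's cutoff at the mean plus three standard deviations of matched negative supernatants, so that it reflects the same background.
3. Record the first day above the cutoff. Earlier samples are simply not detected.
4. Revisit this only if you switch to serum samples. Heating at 56°C for 30 minutes has mixed results across labs, so check it then on split aliquots.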